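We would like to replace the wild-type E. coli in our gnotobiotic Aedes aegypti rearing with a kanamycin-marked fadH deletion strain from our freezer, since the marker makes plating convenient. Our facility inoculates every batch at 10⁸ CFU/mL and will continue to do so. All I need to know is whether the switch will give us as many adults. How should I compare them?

Compare the strains side by side at your usual 10⁸ CFU/mL. A dose that heavy does hide the poorer development that β-oxidation knockouts give from a low inoculum, which matters when someone asks whether the pathway is dispensable. Your question concerns only yield at the dose you always use, so a low-dose group would not change the decision.

Verify the inocula by plating, feed equally, include axenic controls and compare the proportions reaching adulthood across replicate batches. If the yields match, make the switch and record that the result applies to that dose.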